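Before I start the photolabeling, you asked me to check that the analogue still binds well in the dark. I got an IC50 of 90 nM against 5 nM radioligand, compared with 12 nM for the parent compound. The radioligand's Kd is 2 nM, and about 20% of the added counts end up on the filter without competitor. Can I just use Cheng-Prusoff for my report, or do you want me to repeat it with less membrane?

Cheng-Prusoff is fine here, and you don't need to repeat it. Dividing by 3.5 gives a Ki of about 26 nM for the analogue and 3.4 nM for the parent.

Binding 20% of the counts exceeds the usual 10% guideline, but free radioligand only falls from 5 to 4 nM. Assuming one site at equilibrium and mostly specific counts, correcting for depletion gives about 25.5 and 3.2 nM, well within normal assay error. Report the values as apparent Ki and mention the depletion.

The analogue is seven to eight times weaker than the parent, but still binds well enough for photolabeling. Start around 100 to 250 nM for roughly 80 to 90% occupancy, with a control containing 10 µM parent.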